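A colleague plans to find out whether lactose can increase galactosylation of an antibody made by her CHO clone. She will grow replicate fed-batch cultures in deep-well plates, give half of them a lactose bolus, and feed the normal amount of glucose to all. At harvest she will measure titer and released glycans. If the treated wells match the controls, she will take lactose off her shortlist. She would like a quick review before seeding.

The sugar here is lactose, which raises galactosylation in plates about equally whether it is added as a bolus or substituted for some of the glucose. Galactose or L-fucose would deserve more care, because they can show little on top of full glucose yet work when they replace much of it. Labs differ on that, so anyone rejecting those two should first try both regimens in their own clone. For lactose, the bolus is a fair test. She should run the plates as planned and settle her shortlist from them.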